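In a lipid mass spectrum, the PIP2 signal is routinely divided by that of its precursor, PI, to allow for cell input. Knocking down PIP2-making enzymes can also lower PI, for unknown reasons. The ratio then barely moves, and a successful knockdown looks ineffective.

X-ray users can be misled the other way. Collagen stretch is quoted relative to a starting spacing that glycation can shorten, so fibrils ending at the same spacing appear to differ greatly. In both cases, treatment has reached the benchmark itself.

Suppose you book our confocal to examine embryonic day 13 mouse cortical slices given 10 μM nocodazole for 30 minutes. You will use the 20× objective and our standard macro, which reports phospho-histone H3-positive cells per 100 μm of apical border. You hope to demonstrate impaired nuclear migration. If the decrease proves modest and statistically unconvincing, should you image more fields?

We would first ask whether your benchmark holds still. Border length corresponds to PI or to the starting spacing, except that it may grow. It would then exaggerate a decrease, and further fields would only sharpen a misleading estimate.

Nocodazole can quickly thin the wall and lengthen the apical border 1.2–1.3-fold, producing a density drop near 20% through spreading alone. This isn't seen consistently across labs, so check it under your mounting conditions.

Spend your next booking on overview images of live slices before and after treatment. Follow the apical curve between the same landmarks, in the direction you will section. Divide the treated fold change in length by the vehicle fold change, then multiply the macro's treated densities by that number. Include its uncertainty when deciding whether any remaining deficit merits more imaging.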